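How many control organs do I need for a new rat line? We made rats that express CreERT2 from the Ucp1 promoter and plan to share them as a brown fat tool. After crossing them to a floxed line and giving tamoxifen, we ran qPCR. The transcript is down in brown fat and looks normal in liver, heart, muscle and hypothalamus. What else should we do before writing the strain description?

Most people would add kidney, lung and a few more brain regions. However, a longer list still covers only places you thought of, and homogenizing an organ hides losses in rare cells.

The mouse equivalent shows the danger. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells while target mRNA stays unchanged in hypothalamus, striatum and peripheral organs. That evidence is limited and qualitative, and your rats need their own survey.

Cross them to a sensitive fluorescent Cre reporter, using your usual age, tamoxifen schedule and housing temperature. Include Cre-negative rats for background and uninduced carriers for leakiness. Scan organs broadly under a fluorescence stereomicroscope, then cut sections, including the brain ventricles with the plexus intact.

Only then choose tissues for PCR. Dissect each labeled site separately and test for your recombined allele, since reporters can recombine more readily than other loci.

If you must share the rats first, list the tissues tested and name the choroid plexus as an unexamined site where the mouse driver can act.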